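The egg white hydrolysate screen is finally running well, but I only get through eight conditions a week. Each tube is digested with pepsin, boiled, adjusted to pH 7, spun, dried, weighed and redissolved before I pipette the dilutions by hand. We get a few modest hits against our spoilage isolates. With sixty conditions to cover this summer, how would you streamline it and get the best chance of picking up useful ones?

Drop the drying and weighing, and screen liquid digests in plates, dosing by starting protein. I'd also drop the boil, since pH 8 stops pepsin and heat can destroy lysozyme activity, trap peptides in coagulated protein or make a good digest look weak.

1. Digest 1 mL samples at 20 mg/mL in a deep-well plate, spanning pH 1.5 to 4 and 30 minutes to 4 hours.
2. Bring to pH 8 with pretested NaOH volumes, adjust to assay pH, spin, and filter-sterilise.
3. Use a multichannel to test three dilutions in duplicate against two isolates, recording growth curves to catch delays.
4. Include enzyme blanks and undigested egg white, which is itself inhibitory.

Boiling may or may not be costing you activity, so compare boiled and unboiled halves of an existing hit first, at matched pH and salt. If unboiled is repeatably at least fourfold more potent, retest your earlier misses unheated. Twenty to thirty conditions a week should then be realistic, leaving time to remake, dry and measure MICs for the best five.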